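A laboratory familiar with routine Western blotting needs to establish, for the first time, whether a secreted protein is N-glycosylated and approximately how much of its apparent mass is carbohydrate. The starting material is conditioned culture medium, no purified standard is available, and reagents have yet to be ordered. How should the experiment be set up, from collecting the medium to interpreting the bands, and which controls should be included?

Digest the medium with PNGase F and compare it with a mock digest by Western blot. Order a kit containing denaturing buffer and NP-40, fetuin or RNase B as a control, centrifugal concentrators, and preferably a polyclonal antibody raised against unglycosylated protein. For a monoclonal or anti-peptide antibody, choose an epitope away from potential glycosylation sites (N-X-S/T, where X is not proline). PNGase F converts glycosylated asparagine to aspartate, which may prevent binding even if the antibody does not need the glycan.

1. Wash cells at 70 to 80% confluence and collect serum-free medium after 24 hours, since serum albumin distorts concentrated samples. Check that the cells remain healthy.
2. Clear at 300 g for 5 minutes, then 2,000 g for 10 minutes. Add protease inhibitors and concentrate about 20-fold, using a cutoff well below the protein's mass. Run a pilot blot to choose the loading.
3. Heat 10 to 20 micrograms of protein in 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes. Cool, then add reaction buffer and NP-40 to 1%, because SDS otherwise inhibits the enzyme.
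4. Split the sample, adding enzyme (typically 1 microlitre) to one half and buffer to the other. Incubate both for 1 to 2 hours at 37 °C.
5. Run them side by side with untreated sample and unconditioned medium, plus medium from nonexpressing cells if available. Digest the control glycoprotein in parallel and check it by Coomassie, where PNGase F itself appears near 35 kDa.

An enzyme-dependent downward shift demonstrates N-glycosylation. Estimate both masses from a plot of log marker mass against migration. A change from 60 to 45 kDa means that N-glycans account for about 25% of apparent mass, although glycoproteins migrate anomalously and true mass requires mass spectrometry.

Intermediate bands suggest incomplete digestion, so try more enzyme overnight. A band remaining above the predicted mature mass, excluding the signal peptide, may carry O-glycans, which sialidase plus O-glycosidase can help test. If only the control shifts, try a better-resolving gel, since one glycan adds just 2 to 3 kDa. If the band vanishes, try an antibody against another epitope before assuming that the protein is lost.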